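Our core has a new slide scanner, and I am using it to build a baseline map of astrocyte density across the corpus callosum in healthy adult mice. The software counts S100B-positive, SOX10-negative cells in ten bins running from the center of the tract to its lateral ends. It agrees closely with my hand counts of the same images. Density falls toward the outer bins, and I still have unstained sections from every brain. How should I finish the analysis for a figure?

Hold off on calling that slope an astrocyte gradient. In the lateral callosum of healthy mice, S100B can be absent from a third or more of GFAP-positive cells, so labeling alone could produce it. Your hand counts validate the software, but they miss the same unstained cells.

Stain your remaining sections for GFAP, S100B, SOX10 and DAPI, and collect z-stacks at fixed bin positions. In each bin, classify SOX10-negative cells as GFAP only (G), S100B only (S) or double positive (B). Credit GFAP to a nucleus only when it continues into that cell's body or processes. Then plot S100B coverage, (S+B)/(G+S+B), and GFAP coverage, (G+B)/(G+S+B), against position. These are ceilings, because cells lacking both go uncounted.

Build the map with a marker whose coverage stays high and even across bins, even if it needs manual scoring. Try ALDH1L1, validated locally, if neither does, and confirm any surviving gradient with an independent marker. Name the marker on the axis. Do not simply scale up the outer bins, since the shortfall's size is poorly established.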